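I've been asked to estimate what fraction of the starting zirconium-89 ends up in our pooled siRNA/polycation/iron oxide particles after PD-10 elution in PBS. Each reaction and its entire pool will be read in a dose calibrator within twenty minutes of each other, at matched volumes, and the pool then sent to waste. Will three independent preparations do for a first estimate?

Decay needn't trouble me, since twenty minutes is negligible against a half-life of over three days.

I do notice that charge-assembled particles are changing medium. This step can create micron-sized aggregates, probably through resin contact and weakened repulsion, and an injected pool would need filtering lest they lodge in the lungs.

To mislead me, however, clumps would need a size-sensitive readout or an unrepresentative aliquot. I am counting the whole pool, and it emits the same radiation however its particles are grouped. Anything left on the column is a real loss that belongs in my answer.

I'll run the three preparations as written, divide pooled activity by starting activity for each, and report the mean and range.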